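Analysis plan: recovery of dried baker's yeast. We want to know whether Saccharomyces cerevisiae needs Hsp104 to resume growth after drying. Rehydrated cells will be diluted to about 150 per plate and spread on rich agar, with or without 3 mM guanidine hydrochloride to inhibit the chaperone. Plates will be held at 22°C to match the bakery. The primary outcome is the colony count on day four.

Fewer colonies will not establish Hsp104 dependence. Although nearly harmless at 30°C, 3 mM guanidine can stop laboratory wild types forming colonies near 22°C, especially from diluted cells. Evidence covers few strains, so we will first test ours, undried, on 0, 0.5, 1, 2 and 3 mM at 22°C and 150 cells per plate. We will divide treated by untreated counts, select the highest dose reliably giving colonies, and confirm that it cures a prion reporter at 22°C. We will attribute a recovery defect to Hsp104 only if deleting the gene reproduces it without drug.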